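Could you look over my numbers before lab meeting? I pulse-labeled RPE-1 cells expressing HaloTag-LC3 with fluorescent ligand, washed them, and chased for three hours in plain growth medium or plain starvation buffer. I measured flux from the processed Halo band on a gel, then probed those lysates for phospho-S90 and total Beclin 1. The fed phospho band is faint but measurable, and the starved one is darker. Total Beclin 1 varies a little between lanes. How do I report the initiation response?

A quick ratio of the two phospho bands would count your uneven Beclin 1 levels as a change in phosphorylation. Ordinary normalization will take care of that.

When flux and signaling share a lysate, I also check how flux was obtained. A few hours in 100 nM bafilomycin A1 can drive S90 phosphorylation in well-fed cells, with reactive oxygen species the likely cause, which spoils those cells as a baseline. Your chase used plain medium or buffer, and Halo processing supplied the flux value. Your fed lane is therefore a sound reference, and you can proceed normally.

1. Subtract background from unsaturated phospho and total bands.
2. Divide phospho-S90 by total Beclin 1 in each lane.
3. Divide the starved value by the fed value from the same experiment, and show the spread across independent repeats.
4. Present flux separately as processed Halo divided by the sum of processed Halo and intact HaloTag-LC3.

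Treat the faint fed band as basal signal and the normalized increase as the response to starvation.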